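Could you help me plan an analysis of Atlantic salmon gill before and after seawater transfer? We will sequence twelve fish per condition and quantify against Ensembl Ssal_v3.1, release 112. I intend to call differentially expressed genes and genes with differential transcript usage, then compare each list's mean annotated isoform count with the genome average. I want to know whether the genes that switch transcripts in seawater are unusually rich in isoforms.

Start by tabulating distinct transcript IDs per gene in the complete, unfiltered GTF. Your annotation stops at ten per gene, so read every ten as "ten or more". A plain mean treats those values as exact, as though ten were a biological limit. Then work through the following steps.

1. Look into the ceiling. Search the pipeline documentation for a limit, or see whether RefSeq lists more transcripts for the genes at ten. A technical cap is one possible cause, though sparse evidence or strict quality filtering could also be responsible. In any case, the listed counts do not establish how many isoforms a gene makes.

2. Run both differential analyses with the ceiling genes included. They still belong in the tests for a seawater response.

3. Replace the genome average with a background for each list, made of genes that passed the same filters and could have been significant. Transcript usage can only be tested with at least two isoforms, while gene expression has no such requirement. Eligibility alone could therefore make your switching genes look richer.

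4. As a first comparison, try a permutation Wilcoxon test stratified by expression. Rank the eligible genes by transcript count, with all tens tied at the top, and sum the ranks of the significant genes. Divide the genes into expression bins, shuffle the significance labels within bins many times, and compare your rank sum with the shuffled sums.

5. Repeat the test with ceiling genes removed from every group, including the backgrounds. This shows whether the conclusion depends on them. Removal has not been shown to reduce bias, and the lower means it gives describe only genes below ten.

For the main figure, keep the ceiling genes, label the last bin "ten or more", and give the fraction of each list and background in that bin.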